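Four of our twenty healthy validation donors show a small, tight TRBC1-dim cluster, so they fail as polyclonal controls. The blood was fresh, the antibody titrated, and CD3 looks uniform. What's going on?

Most likely this is a staining artefact. Small dim subsets are common when TRBC1 (JOVI-1) is used alone, even in benign samples. Uniform CD3 supports this, because cells that were dim through having less receptor should be dim for CD3 too.

The quickest test is to restain those four donors with TRBC1 and TRBC2 together, alongside one unaffected donor. The dim cells may express either isoform, often TRBC2, so count them with whichever population they join. That alone doesn't make them clonal, since any gate drawn on TRBC staining will look restricted.

The next possibility is a small T-cell clone of uncertain significance, which is common in healthy people, particularly with age. Backgate your existing files to check. Cells spread across CD4 and CD8 with ordinary CD2, CD5 and CD7 favour a staining effect. A compact CD8 or double-positive population, often CD57-positive with reduced CD5 or CD7, favours a real clone. Regate it using those markers alone, excluding gamma/delta cells, then look for over 85% of either isoform on dual staining. Uniformly dim TRBC1 in that gate is only suggestive.

Less likely is spillover from a bright subset marker. Run the full panel without TRBC1, and if the cluster persists, correct the compensation and check for tandem dye breakdown.

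If you can't get TRBC2, send the four for gene rearrangement PCR, bearing in mind that very small clones can be missed in unsorted blood. Sorting the cluster first gives a firmer answer.

I wouldn't exclude these donors on this finding, because you'll meet the same pattern in patients. Define an acceptable control by polytypic CD4 and CD8 compartments, and record the size and position of the dim clusters as part of your normal range. Report such clusters as indeterminate, and require both a distinct phenotype and demonstrated restriction before reporting a clone. If a donor does have a true clone, keep them in the validation data and choose someone else as the routine control.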